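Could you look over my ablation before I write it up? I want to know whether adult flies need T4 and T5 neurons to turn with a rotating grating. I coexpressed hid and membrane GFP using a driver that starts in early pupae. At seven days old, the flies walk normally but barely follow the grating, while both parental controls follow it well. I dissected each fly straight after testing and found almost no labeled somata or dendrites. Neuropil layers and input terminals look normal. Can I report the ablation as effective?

A hasty result would go wrong if it presented adult loss as proof that the cells were absent during development. In the pupal brain, Hid-driven death and clearance can take days, leaving perhaps half the membrane signal two days after driver onset. Someone studying the growth of neighboring dendrites must therefore choose a driver by the loss during that growth.

Your question, however, concerns behavior at seven days, and you examined the brains at that same age. How quickly the cells disappeared matters little, so your adult check is the right one.

Finish the analysis as usual. For each brain, divide mean GFP by mean neuropil counterstain in the same region and at the same depth to get R. Report loss as 1 − mean R(ablated) / mean R(control), using seven-day-old flies that express GFP without hid as controls. Present this beside your soma counts, the preserved anatomy and the turning responses. You can call the ablation effective without a pupal time course or an earlier driver.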